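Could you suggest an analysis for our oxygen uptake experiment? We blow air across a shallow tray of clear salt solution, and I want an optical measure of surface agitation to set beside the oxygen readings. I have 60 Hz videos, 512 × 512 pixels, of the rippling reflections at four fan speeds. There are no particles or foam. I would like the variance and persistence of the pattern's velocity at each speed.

A quick run with default tracking settings could overstate your variance and understate persistence. Small patches can lock on to the wrong reflection, making a mismatch look like a sudden burst of speed.

Use Kanade-Lucas-Tomasi tracking with a much larger window and a single pyramid level:

```matlab
tracker = vision.PointTracker('BlockSize', [129 129], ...
    'NumPyramidLevels', 1, 'MaxBidirectionalError', 8);
```

The window takes in enough ripples to make the match less ambiguous, and the single level discourages faraway matches. Leave the error limit at 8 pixels, as the 0.25 used for solids may eliminate most of your data.

Start minimum-eigenvalue points midway through many intervals and trace them 32 frames forward and backward. Take frame-to-frame displacements, then remove one common mean per video before computing variance and autocorrelation.

The benefit has not been quantified, so try widths of 31, 65 and 129 on a short clip, checking overlays, spikes and the share of tracks retained. Remember that overlapping windows are not independent replicates, and that reflections need not travel with the solution.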